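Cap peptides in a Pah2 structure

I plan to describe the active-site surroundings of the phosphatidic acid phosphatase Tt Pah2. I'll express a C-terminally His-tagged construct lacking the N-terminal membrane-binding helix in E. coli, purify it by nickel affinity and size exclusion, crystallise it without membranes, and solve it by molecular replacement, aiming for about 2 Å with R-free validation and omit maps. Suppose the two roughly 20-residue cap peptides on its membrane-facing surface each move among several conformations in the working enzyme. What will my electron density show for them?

The obvious expectation is that mobile caps will give poor density. A crystallographic map averages over all the molecules in the crystal, so a peptide spread among several positions appears weak, broken or absent, with high B-factors where it can be built. At about 2 Å you might resolve two well-populated alternatives, but rarely more.

That assumes the caps stay mobile in the crystal, and there is good reason to doubt it here. They lie on a surface that normally meets a membrane. With no membrane and no N-terminal helix, that face is free to pack against neighbouring protein molecules. Conformations that readily interconvert usually differ in energy by only a few kJ/mol, so a handful of lattice contacts can select one, or stabilise a shape that is rare in the working enzyme. A trapped cap can then give continuous, convincing density.

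Your validation would not reveal this. R-free and omit maps test whether the model matches the crystal, and a cap held by packing really is in that position. Because the caps border the active site, you could end up describing an opening or a substrate contact that the lattice created.

Generate the symmetry mates and look for contacts within about 4 Å of each cap. Compare independent copies in the asymmetric unit, if there are any, and ideally a second crystal form. Leave residues without density unmodelled. To learn how the caps behave during function, use a solution method such as hydrogen-deuterium exchange with and without liposomes, on protein that retains the helix.

You therefore cannot count on the motion showing up as disorder. Each cap may be missing, partly ordered or sharply defined, depending on the packing you get. Describe the catalytic core with confidence, but treat any ordered cap as one conformation captured in that crystal.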